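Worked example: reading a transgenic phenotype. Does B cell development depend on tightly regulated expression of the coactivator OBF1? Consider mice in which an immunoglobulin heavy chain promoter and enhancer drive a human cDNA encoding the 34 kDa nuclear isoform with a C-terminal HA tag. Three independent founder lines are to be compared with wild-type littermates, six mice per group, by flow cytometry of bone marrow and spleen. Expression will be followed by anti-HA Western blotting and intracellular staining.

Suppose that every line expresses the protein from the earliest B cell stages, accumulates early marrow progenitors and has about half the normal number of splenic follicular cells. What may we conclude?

An insertion could disrupt a gene needed for B cell development, but three independent founders would hardly acquire the same defect by chance. Their agreement, together with the littermate comparison and protein expression in the affected lineage, ties the phenotype to the transgene.

The HA tag deserves thought because OBF1's activation function lies towards its C terminus, and anti-HA detection shows presence without proving activity. However, HA adds only nine residues and removes nothing, and activation regions are generally flexible and tolerant of short extensions. A merely weakened protein would still add activity. To reverse the interpretation, the tag would have to disable activation so thoroughly that the protein competed with endogenous OBF1 as an inhibitor. Nothing here points to that, and OBF1 deficiency chiefly affects later stages, including transitional cells and germinal centres, rather than causing the earliest progenitors to accumulate. An octamer reporter comparison with untagged protein could confirm activity, but interference is an unlikely explanation.

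The reasonable conclusion is that enforced OBF1 expression from the earliest stages impairs B cell development, producing a partial early block and roughly halving the follicular population. This supports the view that normal development requires properly regulated OBF1 expression. The experiment does not separate premature expression from excessive amounts, or establish whether the splenic deficit follows entirely from reduced marrow output, and its conclusion applies to the nuclear isoform tested.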